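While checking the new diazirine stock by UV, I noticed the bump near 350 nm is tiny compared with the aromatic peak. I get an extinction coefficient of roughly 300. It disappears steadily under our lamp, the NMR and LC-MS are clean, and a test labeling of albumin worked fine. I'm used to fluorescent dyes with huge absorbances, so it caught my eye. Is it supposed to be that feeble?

Yes, it's supposed to be that feeble. The diazirine band near 350 nm is a weak n to π* transition, and about 300 M⁻¹ cm⁻¹ is typical for an aryl diazirine, with alkyl ones weaker still. Fluorescent dyes have strongly allowed transitions, which is why they absorb hundreds of times more.

Steady bleaching, clean NMR and LC-MS, and successful albumin labeling all say the stock is good, so go ahead and use it, keeping it cold and dark between experiments. Your bleaching time course is also a handy guide to exposure: three to four half-lives in the same lamp geometry photolyzes about 90% of the diazirine.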